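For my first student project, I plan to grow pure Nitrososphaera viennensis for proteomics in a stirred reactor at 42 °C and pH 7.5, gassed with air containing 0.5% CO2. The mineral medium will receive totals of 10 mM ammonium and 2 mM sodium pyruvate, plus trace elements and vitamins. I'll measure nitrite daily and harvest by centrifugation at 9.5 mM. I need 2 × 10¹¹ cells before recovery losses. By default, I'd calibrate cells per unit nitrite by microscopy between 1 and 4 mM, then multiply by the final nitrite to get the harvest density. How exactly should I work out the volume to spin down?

The volume is your target divided by the density of suspended cells at harvest, so the question is whether nitrite can give you that density. Nitrite records all the ammonia oxidized in the vessel. Converting it to cells assumes that the yield stays constant and that the cells stay in the liquid.

Some possible problems are easy to set aside. Your gas continuously supplies oxygen and inorganic carbon. Oxidizing 9.5 mM ammonium releases about 19 mM protons, but holding the pH at 7.5 takes care of that. Pyruvate serves mainly to scavenge peroxide, so having less of it than ammonium does not imply carbon limitation.

The extrapolation is harder to defend. More than half of your nitrite will be produced beyond the last calibration point, when the cells face the most accumulated nitrite and have drawn down their trace nutrients furthest. Ammonia oxidizers can keep making nitrite while division slows, and this organism can also attach to surfaces, where cells contribute nitrite but escape your harvest. I can't say how large either effect will be in your reactor, but a straight line between 1 and 4 mM would exclude neither, and both would make you overestimate density. In the extreme case that suspended growth stopped at 4 mM, you would collect only 42% of your target. Since you will already have microscopy working, one more count removes this risk.

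Use nitrite to time the harvest, but calculate the volume from a direct count that day. As the culture approaches 9.5 mM, take three well-mixed samples, stain their DNA and count at least 400 cells from each. The volume in litres is 2 × 10¹¹ divided by the mean cells per mL, divided by 1,000. For illustration, 1 × 10⁸ cells per mL requires 2 L, while 5 × 10⁷ requires 4 L. Spin about 20% extra to cover counting error, and size the reactor so that the density you measure at 4 mM would suffice, in case growth levels off there.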